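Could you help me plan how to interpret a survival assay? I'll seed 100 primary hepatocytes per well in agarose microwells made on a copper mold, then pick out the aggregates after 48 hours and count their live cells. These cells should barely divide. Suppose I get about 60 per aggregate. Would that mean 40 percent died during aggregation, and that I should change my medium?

You could get that result without any death. Copper-molded agarose can strand roughly a tenth to half of seeded cells on its walls, mostly for days, so 100 is only the maximum starting number.

Count test dispenses and seed about five spare wells. At two hours and the next day, focus from rim to bottom, counting cells outside the aggregate. Subtract these from the delivered count, which stands if there are essentially none. Calculate survival against that starting number, and try air-formed wells if stranding stays heavy. Keep your medium until you have made this check.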